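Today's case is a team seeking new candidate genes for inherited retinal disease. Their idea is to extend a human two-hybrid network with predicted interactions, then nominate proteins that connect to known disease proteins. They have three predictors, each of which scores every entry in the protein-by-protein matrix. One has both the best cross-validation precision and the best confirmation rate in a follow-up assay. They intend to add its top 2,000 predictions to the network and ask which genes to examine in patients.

Notice the words "every entry." They mean that proteins were scored against themselves, and a self-interaction is a loop that leads to no new gene. Because self-pairs can be positive tens of times more often than other pairs, a predictor can earn excellent precision by proposing loops. The follow-up assay offers no protection, since true homodimers confirm.

Before nominating anyone's gene, count the self-pairs in each predictor's top list, held-out hits and confirmations. Then discard self-pairs from the candidates and held-out positives, exclude training pairs, and take a new top 2,000. Recompute precision and the area under the precision-recall curve, and check that the winner beats a baseline that simply multiplies the two proteins' training degrees.

Split the assay results by pair type too, giving counts and confidence intervals. A predictor with few tested pairs of different proteins needs its reranked list assayed before you trust its links. Extend the network with whichever model leads off the diagonal. The original favorite may still win. If its advantage vanishes, its strength was predicting homodimers, which is useful for another purpose.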